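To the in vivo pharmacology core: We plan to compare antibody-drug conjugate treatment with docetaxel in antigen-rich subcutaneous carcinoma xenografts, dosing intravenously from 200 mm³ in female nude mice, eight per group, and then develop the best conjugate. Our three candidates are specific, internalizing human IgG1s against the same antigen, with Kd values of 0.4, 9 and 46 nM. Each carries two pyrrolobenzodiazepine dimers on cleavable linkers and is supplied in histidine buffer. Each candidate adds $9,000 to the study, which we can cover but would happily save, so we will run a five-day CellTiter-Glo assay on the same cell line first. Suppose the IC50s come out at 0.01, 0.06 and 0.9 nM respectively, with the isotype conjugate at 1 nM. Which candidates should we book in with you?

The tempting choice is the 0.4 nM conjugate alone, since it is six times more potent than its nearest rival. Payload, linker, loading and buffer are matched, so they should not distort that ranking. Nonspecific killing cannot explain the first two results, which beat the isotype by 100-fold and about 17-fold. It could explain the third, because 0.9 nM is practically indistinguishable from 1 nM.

To count that against the third candidate, we need to know what a perfectly functional 46 nM conjugate would have scored. The other two have IC50s of one fortieth and one hundred and fiftieth of their Kd values. The same ratios predict roughly 0.3 to 1.2 nM for the weakest. A working conjugate and an untargeted one could thus give the same reading, so this result cannot tell them apart.

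Nor need the ranking in a dish hold in a 200 mm³ tumor, where drug must travel from vessels. Abundant antigen, tight binding and internalization favor capture by the first cells encountered, and this payload is too toxic for us simply to raise the dose until it penetrates. A weaker binder may reach more cells. Diffusion of released payload could narrow that advantage, so I cannot name the winner, but I am confident these results eliminate nobody.

We should book all three alongside docetaxel, including the isotype conjugate to test targeting in the animals. Give each the same tolerated dose and a threefold lower one, and follow regrowth for six to seven weeks so that equally good early responses have time to separate.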